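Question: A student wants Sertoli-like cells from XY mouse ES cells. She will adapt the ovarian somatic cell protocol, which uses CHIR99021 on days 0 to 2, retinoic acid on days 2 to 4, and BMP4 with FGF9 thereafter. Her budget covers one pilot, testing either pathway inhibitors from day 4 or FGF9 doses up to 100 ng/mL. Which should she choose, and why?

Model answer: The schedule supplies a signal favouring the unwanted fate before any signal for the wanted one. If the first response persists, strengthening the second may achieve little.

CHIR99021 activates pro-ovarian WNT signalling, and its influence may survive the medium changes, although this is unproven. It is known that 100 ng/mL FGF9 cannot replace WNT inhibition, so the dose series would use up her budget and might wrongly suggest that the line cannot make Sertoli cells.

She should choose inhibitors, specifically IWR1 at 20 μM from day 4, retaining the early CHIR99021 for Nr5a1 induction. BMP4 remains at 20 ng/mL and FGF9 at 2 ng/mL, ideally with 10% KSR. Embryology would also suggest blocking BMP, but that is untested here and unnecessary: inhibiting WNT alone gives functional Sertoli-like cells by about day 8.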